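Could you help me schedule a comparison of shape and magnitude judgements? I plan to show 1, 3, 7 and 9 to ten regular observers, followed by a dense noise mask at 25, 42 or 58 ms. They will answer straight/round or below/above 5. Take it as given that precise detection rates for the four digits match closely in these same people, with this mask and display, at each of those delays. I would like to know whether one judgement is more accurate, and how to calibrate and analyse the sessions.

You can use identical settings and pooled calibration.

The design needs more work when a mask hides some digits better than others. Superimposed O, T and X does this to 1 and 7, and the shape judgement, which groups them, typically beats magnitude, which separates them. Guessing "straight" on unseen trials probably contributes, though shape could also need less information. There, I would fit each digit's visibility before interpreting a difference.

Your detection rates settle that concern. They are precise, they match across digits, and they apply to the observers, mask and delays you will use. Neither judgement has a hard-to-see group, so you need no further detection block or item model.

1. Keep the digit size, font, mask and display as they were for the detection measurements, so that those measurements still apply.
2. Give practice on both judgements until the response mappings are comfortable.
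3. Pool practice accuracy across digits to confirm that your three delays cover a useful range between chance and ceiling. Use the same delays for both tasks.
4. Run the judgements in separate blocks, counterbalancing their order and the response keys across observers.
5. Show each digit equally often, and randomise digit and delay within blocks. About 100 trials per task per delay is a reasonable start, giving 600 per person.
6. Calculate accuracy and d′ for each observer, task and delay, pooling the digits within each response category.
7. Estimate the within-observer difference between tasks at each delay, with confidence intervals. Allow for the three comparisons if you test them separately.

Describe any advantage as a difference between these judgements under your viewing conditions, and include the detection rates to show that the digits were similarly visible. Go ahead and book the sessions with the settings you have.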